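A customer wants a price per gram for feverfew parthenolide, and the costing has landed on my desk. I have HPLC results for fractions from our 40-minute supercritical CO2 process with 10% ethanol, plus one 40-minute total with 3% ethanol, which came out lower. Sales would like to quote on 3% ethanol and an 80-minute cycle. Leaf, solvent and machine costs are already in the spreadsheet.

Every cost gets divided by the grams recovered at 80 minutes, and I don't have that number. Extrapolating my single point toward the old recipe's plateau assumes both fluids can reach the same amount. The leaner one might have stalled already, or might continue until it almost draws level. Published experience is divided, so I have to test our feverfew.

I'll request replicated fractions through at least 80 minutes for both recipes, with calibration covering the dilute late samples. I'll keep cumulative yields in mg per gram of leaf, since scaling each to its endpoint would hide different plateaus. Each gets its own fit of Y = A(1 − exp(−kF)), where F is solvent delivered per gram and A is the plateau.

Relative output is the 40-minute yield ratio multiplied by the 3% recipe's own gain from 40 to 80 minutes. Suppose the ratio is one half. An already flat curve gains about 1.1-fold, leaving 55% and nearly doubling leaf cost per gram of product. A rising curve could do much better. I'll quote from the measured gain.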